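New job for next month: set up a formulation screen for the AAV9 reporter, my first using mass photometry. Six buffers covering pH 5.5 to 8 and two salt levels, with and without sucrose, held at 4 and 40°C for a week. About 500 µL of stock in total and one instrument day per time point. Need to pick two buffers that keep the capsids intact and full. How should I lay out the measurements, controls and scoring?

I'd run all 24 formulations at days 0 and 7, then confirm the best four in replicate. At about eight minutes a run, day 7's 48 samples plus controls will fill the day, so practise on the stock first.

Try acetate pH 5.5, histidine 6.0 and 6.5, phosphate 7.0 and 7.5, and Tris 8.0, each at 20 mM with 50 or 200 mM NaCl, with or without 5% sucrose. Include 0.001% poloxamer 188 throughout to limit adsorption. Tris drops about 0.4 pH units between room temperature and 40°C, so record the warm pH.

Assuming about 10¹³ capsids/mL, dilute 12 µL of stock to 120 µL per formulation and split it among tightly sealed low-binding tubes for day 0, 4°C and 40°C, plus spares. That leaves about 200 µL for controls and confirmation. Check the final pH on mock mixtures, and buffer exchange instead if your stock is too weak to dilute.

Dilute each sample into filtered PBS just before measuring, aiming for about 10¹¹ capsids/mL, and record for 60 to 120 seconds to collect at least 1,000 capsids. Keep dilution and timing fixed, and randomise the order. Calibrate morning and afternoon, blank the sucrose buffers at their final dilution, and run a reference from single-use frozen aliquots every ten samples. Include one sample heated to 75°C for 15 minutes to show what damage looks like.

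Using fixed mass windows, score percent full, full counts relative to day 0, and aggregate counts. Percent full alone can look fine while half the capsids disappear. Reject anything that deteriorates at 4°C, then rank by full capsids retained at 40°C, treating differences within the reference's scatter as ties.

Leave counts below 2 MDa out of the ranking. With AAV8, brief capsid contacts with bare glass seem to produce these, and heat-damaged capsids can stick better and so look cleaner. Blanks and day 0 subtraction can't correct that. AAV9 may differ, so keep the negative masses and check whether the low-mass spread on both sides of zero tracks the share of capsid events that are unbinding.

Repeat the top four in triplicate and choose your two using DNase-resistant titre and reporter transduction, since intact capsids can lose potency, especially in warm acid. If you can't book a confirmation round, screen twelve formulations in duplicate at the higher salt instead.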